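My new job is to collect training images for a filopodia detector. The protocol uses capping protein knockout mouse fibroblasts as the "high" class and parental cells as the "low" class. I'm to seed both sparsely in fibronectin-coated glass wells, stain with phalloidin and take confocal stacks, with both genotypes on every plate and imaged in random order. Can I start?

The obvious danger is that the software learns batch differences, but shared plates and random order take care of that.

What bothers me is that the labels assume a genotype looks the same wherever it sits. A sticky surface can keep protrusions from emerging, probably through the tension that spreading puts on the membrane.

In these wells my "high" class wouldn't be high. The detector could separate the classes by their stress fibers and appear excellent while learning nothing about filopodia.

I can't start yet. On fibronectin these knockouts accumulate stress fibers and adhesions without extra filopodia, though they make plenty on bare glass or poly-L-lysine. I'll add uncoated wells and wells given 0.01% poly-L-lysine for 30 minutes as a first try, with parental cells and two knockout clones on every surface. After gentle fixation I'll count a sample by hand, checking in live wells that the spikes actually grow. Labels will follow those counts, with the substrate recorded for each image.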